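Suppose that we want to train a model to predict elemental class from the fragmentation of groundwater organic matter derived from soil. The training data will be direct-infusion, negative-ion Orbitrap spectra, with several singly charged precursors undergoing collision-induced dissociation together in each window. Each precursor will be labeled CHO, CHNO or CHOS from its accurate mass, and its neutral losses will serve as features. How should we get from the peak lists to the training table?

Match against losses that include P, Cl and F before filtering by the labels. The reason follows from how the spectra arise.

A precursor of mass M yields a product of mass m by shedding M − m. With co-isolation, parentage is unknown, so every pairing must be calculated. After recalibrating on CO₂ and H₂O losses and keeping unassigned peaks, match these differences to thousands of same-polarity reference losses within ±0.0002 Da.

A true loss contains only its parent's atoms. Filtering by an assumed formula therefore produces perfect agreement even when the label is wrong. Only a broader list can disagree, and for some terrestrial precursors, chiefly CHOS, it does, though the evidence is modest.

However, p precursors, q products and n losses allow p × q × n comparisons. A conflict could thus be chance, as well as an unresolved or misassigned ion. Check that scarcely fragmented precursors match little, and confirm any new element independently.

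Train on labels whose matches agree. Record sparse cases as inconclusive, and flag repeatedly contradicted labels as uncertain.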